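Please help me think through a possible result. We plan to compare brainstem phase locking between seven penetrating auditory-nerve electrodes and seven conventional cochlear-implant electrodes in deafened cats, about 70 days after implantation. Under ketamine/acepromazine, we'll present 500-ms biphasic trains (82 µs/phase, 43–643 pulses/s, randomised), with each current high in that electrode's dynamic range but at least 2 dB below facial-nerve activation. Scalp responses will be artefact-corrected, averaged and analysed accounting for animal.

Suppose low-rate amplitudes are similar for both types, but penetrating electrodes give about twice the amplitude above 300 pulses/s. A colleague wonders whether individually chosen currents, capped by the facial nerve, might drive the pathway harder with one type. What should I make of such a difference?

Let's imagine we wrongly concluded that penetrating electrodes improve phase locking, and work backwards. Unequal drive could do it if the facial-nerve cap held conventional electrodes lower. But recruiting enough extra fibres to double the response should also enlarge low-rate amplitudes, and ours match. We would need low-rate responses to saturate while high-rate responses kept growing steeply. That is possible, but with both types high in their dynamic ranges, it is unlikely to explain a twofold gap.

What else could escape our checks? At high rates, responses overlap subsequent pulses, so artefact correction could leave stimulus behind or remove neural signal. Residual artefact should generally favour the conventional electrodes, which usually need more current. Selective signal removal would have to cost them half their response, which is unlikely with identical processing of such brief pulses. Phase slopes giving neural latencies would reassure us further.

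We can reasonably read this as stronger synchronized brainstem following at high rates with penetrating stimulation, and the matched low-rate amplitudes are our best answer to your colleague. We should report the high-to-low-rate ratio and which electrodes were capped. The result does not by itself show doubled single-neuron precision or better pitch perception.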